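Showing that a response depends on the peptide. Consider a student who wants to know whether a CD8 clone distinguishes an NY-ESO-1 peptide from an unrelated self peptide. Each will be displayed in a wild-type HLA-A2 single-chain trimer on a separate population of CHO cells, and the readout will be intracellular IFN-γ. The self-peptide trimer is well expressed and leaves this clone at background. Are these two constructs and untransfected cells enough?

They are enough. The question concerns the peptide, so the right control changes the peptide and leaves the heavy chain alone.

A harder problem arises when an experiment must keep the cognate peptide while preventing activation. The heavy chain is then mutated, and the usual substitution, K66A, does not silence every T-cell receptor. In that situation one tries V152E first and checks it against wild type, at equal surface expression, with the T cells concerned.

Nothing in the student's question requires a silent complex containing NY-ESO-1. The self-peptide trimer already supplies surface HLA-A2 without stimulating the clone, and mutating it would only add a second difference between the samples.

The student should therefore stain both transfectants for HLA-A2 to confirm comparable levels, coculture each with the clone, and include untransfected cells for background. A response to the NY-ESO-1 trimer alone shows that the clone discriminates between the two peptides. The experiment should go ahead with the two wild-type constructs.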